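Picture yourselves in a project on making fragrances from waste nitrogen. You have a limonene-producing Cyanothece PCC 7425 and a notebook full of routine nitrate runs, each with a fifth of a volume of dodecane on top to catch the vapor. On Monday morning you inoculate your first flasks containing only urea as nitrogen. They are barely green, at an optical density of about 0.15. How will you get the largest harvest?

Most of you would add the dodecane straight away, since limonene evaporates. But a solvent this strain tolerates on nitrate holds back thin cultures on urea. You would save what is probably a trickle of product and pay with weeks of lower production. So wait until Thursday, about 72 hours. That interval has only narrow support, and you should check it. With every new medium, set up three flasks each with immediate, delayed and no dodecane. Judge inhibition against the flasks without solvent, and let total limonene per liter decide the schedule.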